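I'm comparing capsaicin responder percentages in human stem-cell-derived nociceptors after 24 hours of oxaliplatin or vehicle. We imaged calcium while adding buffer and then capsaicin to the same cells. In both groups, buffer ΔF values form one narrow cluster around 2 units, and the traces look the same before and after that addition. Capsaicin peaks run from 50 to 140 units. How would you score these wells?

Use each well's buffer mean + 3 SD as its cutoff, count the cells whose capsaicin ΔF exceeds it, and compare percentages across independent cultures.

That rule becomes misleading when pretreatment makes cells respond to buffer addition, because real transients then raise the cutoff and conceal agonist responders. Your buffer traces stay at baseline in both groups, with no high-amplitude tail, so they measure noise as intended. The cutoffs will sit well below your capsaicin peaks, and capping them would add nothing. Go ahead with the standard calculation.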